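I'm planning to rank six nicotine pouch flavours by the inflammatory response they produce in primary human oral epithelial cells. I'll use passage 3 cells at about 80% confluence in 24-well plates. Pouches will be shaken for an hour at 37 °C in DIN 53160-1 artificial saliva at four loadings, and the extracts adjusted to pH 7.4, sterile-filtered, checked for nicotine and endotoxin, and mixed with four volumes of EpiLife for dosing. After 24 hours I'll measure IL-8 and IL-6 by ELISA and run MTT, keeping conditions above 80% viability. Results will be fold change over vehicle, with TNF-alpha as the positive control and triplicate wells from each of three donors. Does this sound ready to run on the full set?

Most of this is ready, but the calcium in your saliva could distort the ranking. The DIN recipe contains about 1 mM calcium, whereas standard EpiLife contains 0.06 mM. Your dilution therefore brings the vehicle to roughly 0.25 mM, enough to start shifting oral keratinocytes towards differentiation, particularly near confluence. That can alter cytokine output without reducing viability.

Before correcting one ingredient, I would ask how much cytokine the whole vehicle produces with no pouch in it. If a flavour adds 100 units to a baseline of 100, you see a doubling, but on a baseline of 1,000 you see only 1.1-fold. Without medium-only wells, you could not tell an inactive flavour from a masked one.

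Nobody could read the answer off the recipe, but limited experimental data suggest that DIN saliva alone can drive IL-8 up many times over in these monolayers while viability looks normal. IL-6 tends to rise too, and dropping to 5% is not necessarily safe. Calcium remains only a possible explanation.

The full set should therefore wait for a vehicle titration. Expose cells for 24 hours to 0, 1, 2.5, 5, 10 and 20% blank saliva and measure both cytokines. Adopt the highest level that stays within a preset margin of medium alone, checking that it holds in each donor. Should every level fail, extract directly into medium.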